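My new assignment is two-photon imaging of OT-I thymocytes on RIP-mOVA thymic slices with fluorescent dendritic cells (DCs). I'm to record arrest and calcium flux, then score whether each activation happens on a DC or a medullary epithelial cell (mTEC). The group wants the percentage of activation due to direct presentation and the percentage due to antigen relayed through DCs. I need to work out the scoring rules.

Before scoring any DC contact as indirect, I must check the DCs for Ova RNA. Regular RT-qPCR detects it in multiple medullary antigen-presenting subsets in this line. It might just be antisense, but if DCs make OVA, some activation on DCs could be direct, and no movie would reveal that.

I'll sort mature mTECs, cDC1, cDC2 and anything else our reporter labels. Each gets Ova RT-qPCR and an epithelial marker assay for carryover, with no-reverse-transcriptase and nontransgenic controls. Clean controls and signal in mature mTECs alone would let me proceed.

For DC signal above carryover, I'll attempt strand-specific RT-qPCR, including reverse transcription without primer, and in situ hybridization for sense Ova with cell markers. Whether that will be decisive is an open question.

My rule is that DC contacts count as indirect only if the DCs lack detectable transcript or I've excluded sense expression. Otherwise I'll report activation by partner cell type only and, if secreted antigen meets the group's needs, estimate the direct and indirect shares in RIP-OVAhi, whose DCs test negative.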